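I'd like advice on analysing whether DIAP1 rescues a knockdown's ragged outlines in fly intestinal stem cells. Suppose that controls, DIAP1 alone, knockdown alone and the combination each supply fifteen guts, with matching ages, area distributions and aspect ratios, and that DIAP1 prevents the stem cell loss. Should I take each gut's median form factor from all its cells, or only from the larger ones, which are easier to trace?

Whenever groups are compared on a derived index, I look for another quantity that could be moving it. With DIAP1 that is usually size, since it can enlarge these cells unaided, and bigger cells have more convoluted edges. A surplus of big cells can then resemble a failed rescue.

This requires the groups to differ in size, and your area distributions agree. Size therefore cannot explain a gap between them, and selecting large cells would only discard information.

Use all the cells. Run Mann–Whitney tests on the gut medians, comparing the combination with knockdown alone to assess rescue, and with DIAP1 alone to assess what remains.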